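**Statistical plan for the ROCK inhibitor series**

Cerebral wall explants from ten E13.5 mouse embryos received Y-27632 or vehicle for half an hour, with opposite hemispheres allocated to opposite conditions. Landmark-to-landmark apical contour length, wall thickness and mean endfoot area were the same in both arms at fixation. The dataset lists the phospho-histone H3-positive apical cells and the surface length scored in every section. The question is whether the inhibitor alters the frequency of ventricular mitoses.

Counts per length depend on how far the tissue has spread. Where a drug thins and extends the wall, as brief nocodazole can by about 1.2–1.3-fold, density falls around a fifth and needs multiplying by that measured factor. Such responses vary among laboratories and should be checked locally. Here, contour length and endfoot area match between arms, so ordinary densities are valid. We will pool sections within each explant, compute mitoses per 100 μm, and compare hemispheres by a paired test, reporting the difference and its 95% confidence interval.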